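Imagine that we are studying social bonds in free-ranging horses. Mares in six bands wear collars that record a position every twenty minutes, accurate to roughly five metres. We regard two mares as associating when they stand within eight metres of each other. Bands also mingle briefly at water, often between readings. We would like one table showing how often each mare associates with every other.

To catch those brief visits, fit each mare a continuous-time movement model and predict everyone's position at the same minutes. Mark a twenty-minute window as positive if any minute puts the pair within eight metres.

Now, surely twenty chances must yield at least as many contacts as one? They need not, because we have also moved the original positions. Each mare was smoothed without reference to her companion, and a few metres can put them out of range. The next minute's prediction is nearly the same, so it misses too. Strangers have almost nothing to lose this way, whereas bandmates can lose more than interpolation adds.

So subtract the raw daily rate from the predicted daily rate for every pair, and examine within-band and between-band differences separately. Where the difference is negative, inspect the fitted distances at observed contacts and show both rates. Try other thresholds and fits as well. Accuracy for cohesive groups is not established, so simulate a band, thin its tracks, and see which contacts you recover.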